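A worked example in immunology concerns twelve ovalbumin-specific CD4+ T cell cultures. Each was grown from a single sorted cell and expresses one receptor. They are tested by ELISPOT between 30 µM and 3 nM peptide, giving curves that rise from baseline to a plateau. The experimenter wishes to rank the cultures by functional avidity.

Midpoints can mislead in polyclonal lines, where a sensitive minority adds a low-dose tail while the majority sets the EC50. These cultures, however, each descend from one cell, so there is no minority clone to overlook. The usual analysis applies. Subtract background and fit response = top × C^h/(C^h + EC50^h), where C is concentration and h is slope. Inspect the fits, then rank by EC50 with confidence intervals, taking lower values as higher avidity. The existing doses already span each curve, so further dilution is unnecessary.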